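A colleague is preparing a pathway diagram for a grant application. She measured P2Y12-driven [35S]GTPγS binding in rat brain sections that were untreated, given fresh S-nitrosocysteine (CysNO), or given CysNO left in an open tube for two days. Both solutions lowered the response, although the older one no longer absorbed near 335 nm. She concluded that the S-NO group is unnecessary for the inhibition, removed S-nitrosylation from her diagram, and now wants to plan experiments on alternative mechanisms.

Her conclusion assumes that both solutions inhibit for the same reason. Fresh CysNO is selective, lowering P2Y12 responses while raising muscarinic ones. After two days in light and air, it can suppress receptor-stimulated binding broadly, probably through an unidentified decomposition product. With P2Y12 alone, these two actions look alike, and lost absorbance cannot separate them.

Before redrawing anything, she should test the old stock as its own treatment beside fresh donor, pH-matched vehicle and untreated sections. She should add muscarinic and adenosine A1 agonists, subtract each treatment's own basal binding, and express each net response as a percentage of the untreated one. If the old stock also wipes out A1 signaling, which fresh donor largely spares, it is interfering nonspecifically and cannot rule out S-nitrosylation.

The mechanism should then be judged with fresh reagents. Inhibition that disappears with 1 mM dithiothreitol during labeling, recurs with S-nitrosoglutathione, and is absent with nitroprusside and 8-bromo-cGMP supports S-nitrosylation, though S-thiolation remains possible. Whether thiols reverse the old stock's effect is not established.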